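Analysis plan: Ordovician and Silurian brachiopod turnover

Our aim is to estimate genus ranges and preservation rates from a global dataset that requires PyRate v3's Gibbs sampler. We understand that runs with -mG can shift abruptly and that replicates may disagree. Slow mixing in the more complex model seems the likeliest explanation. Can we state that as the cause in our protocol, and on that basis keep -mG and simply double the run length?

We will do neither. On some large brachiopod genus datasets, Gibbs chains with -mG do jump after many iterations, and the protocol can say so outright. Slow mixing is a plausible but unproven explanation, so we cannot rely on doubled runs as a remedy. Disagreement among steady replicates is less firmly established, and could also come from their different sampled ages.

The protocol will read: "We omit -mG because it can produce late jumps under Gibbs sampling, possibly through slow mixing. Our model therefore ignores preservation differences among lineages." This choice holds whatever the cause, since omitting it gives preservation rates and origination and extinction times nearly indistinguishable from those of Metropolis-Hastings.

We will still examine the full traces of ten age-randomised replicates and compare their preservation rates in each bin. If large gaps appear, the most dissimilar pair will be repeated with new seeds and their ages held fixed. Conflicting answers from the same ages will count as nonconvergence. We will run without -mG and pool only after these checks are passed.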